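Dear student,

Prototype fitting is meant to find the places in an image that attract people's memories of a dot. The investigator specifies how many there are, and the model positions them. Specify too few, and it fuses separate regions and misplaces them. Whatever we settle in advance can distort what we leave open, which brings me to your plan.

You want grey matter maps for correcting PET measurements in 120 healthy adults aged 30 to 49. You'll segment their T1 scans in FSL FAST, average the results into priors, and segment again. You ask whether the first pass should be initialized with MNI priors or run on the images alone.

The MNI priors are your preset count, and the tissue fractions are your movable points. FAST appears to find too little grey matter when started that way. Averaging would hand some of the bias to your second pass, and your correction could then turn missing tissue into exaggerated tracer uptake.

Take the second route, because even initialization lets MNI priors bias the result. Segment without priors in native space, build a template for each decade, and average the warped partial volume maps. Register these priors to each person and supply them with `-A` and `-a`. Include `-P`, so that they govern the final classification as well as the start.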